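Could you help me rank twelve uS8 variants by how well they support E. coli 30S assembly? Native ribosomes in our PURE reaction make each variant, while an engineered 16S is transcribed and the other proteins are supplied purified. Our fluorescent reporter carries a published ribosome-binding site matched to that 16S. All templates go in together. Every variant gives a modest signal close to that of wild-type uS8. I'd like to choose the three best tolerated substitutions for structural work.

Measure how much of your reporter native ribosomes translate before ranking anything. Labs get mixed results with published orthogonal Shine–Dalgarno (SD) sequences, from no detectable leak to about 10% of normal expression. Subunits built from unmodified parts are weak, so leak could make all twelve variants look alike.

1. Run your reporter and a normal-SD reporter with native and engineered subunits separately, including a blank without 16S.
2. Calculate leak as native output from your reporter divided by native output from the normal one. Calculate discrimination as engineered output divided by native output, both from your reporter. Keep your pair if leak is low and discrimination high.
3. If it leaks, one option is to replace the standard strong SD and the native anti-SD with their complements, preserving antiparallel pairing and start-codon spacing. Leak can drop to background, around 2%, but that figure has narrow support and some pyrimidine-rich sites translate well. Repeat steps 1 and 2 with your own leader.
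4. Leave normal SDs on the uS8 genes. It is fine if new subunits read them too, provided native ribosomes ignore the reporter.
5. Start with 0.03 µM native 30S, 0.3 µM 50S and 0.5 µM of each supplied protein. Include purified bS1, on which the complemented pair depends strongly. Use templates at 20 nM for 16S, 2 nM for the reporter and 4 nM for uS8.
6. Express uS8 for two hours before starting rRNA transcription. It binds early, and late uS8 yields almost no active subunits.
7. Read fluorescence for four hours at 37 °C. Confirm that omitting the 16S template gives background. Also omit the uS8 template, remembering that this relieves competition for resources.

Then rank the variants by their 16S-dependent signal relative to wild-type uS8, checking that they are made in similar amounts.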